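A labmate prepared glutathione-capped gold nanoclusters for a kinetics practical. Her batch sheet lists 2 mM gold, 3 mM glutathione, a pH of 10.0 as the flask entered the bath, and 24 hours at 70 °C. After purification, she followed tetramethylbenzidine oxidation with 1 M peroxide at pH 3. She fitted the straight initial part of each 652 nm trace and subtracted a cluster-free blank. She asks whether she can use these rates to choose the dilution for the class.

Yes, she can go ahead. These clusters miss most of their attainable peroxidase-like activity when they are grown in the unadjusted mixture, near pH 2, and such a batch would be worth remaking. Her sheet shows that the flask was already at pH 10 when heating began, so that concern does not apply. Her acidic readout and blank-corrected initial slopes are also appropriate. She should keep the batch, record its rate per unit gold, and pick a dilution that stays linear for as long as the students will be measuring.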